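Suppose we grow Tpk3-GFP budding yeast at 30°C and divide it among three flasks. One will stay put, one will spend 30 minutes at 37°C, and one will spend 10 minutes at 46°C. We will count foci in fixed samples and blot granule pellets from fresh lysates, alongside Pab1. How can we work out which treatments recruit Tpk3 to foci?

The imaged cells are fixed, but the fractionated cells are not. Native enrichment requires both assembly and survival through fractionation, so its absence cannot exclude assembly. Pab1 demonstrates only its own survival. At 37°C, Tpk3 shows fixed foci without native enrichment, possibly because its association is fragile.

It follows that we should fix before lysis, which does yield enrichment. Give stressed and control cultures 1% formaldehyde for 1 hour in ice water, then 0.1 M glycine, and compare pellet-to-supernatant ratios.

Both readouts now share a fixative that might create clusters. Therefore, image live cells at their treatment temperatures, and require stress-induced foci before claiming recruitment.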